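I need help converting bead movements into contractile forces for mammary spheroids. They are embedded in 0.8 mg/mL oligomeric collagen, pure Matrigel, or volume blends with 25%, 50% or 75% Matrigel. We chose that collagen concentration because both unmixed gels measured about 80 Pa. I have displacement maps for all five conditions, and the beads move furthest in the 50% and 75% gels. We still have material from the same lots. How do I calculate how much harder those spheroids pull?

Most people would first enter 80 Pa for every gel and run the force calculation. That could create a contractility increase that does not exist. In a linear material, inferred force scales with the modulus you supply, so using twice the true modulus doubles the answer.

Your 25% blend may well remain near 80 Pa, but expect the 50% and 75% blends to be softer than either ingredient. Blending thins both networks and reduces collagen connectivity, and Matrigel in the pores is unlikely to compensate. I would proceed as follows.

1. Write down the collagen actually present, which is 0.6, 0.4 and 0.2 mg/mL. Halving collagen alone cuts G′ roughly four- to eightfold.

2. Estimate the effect of dilution with G′(f) = 80(1−f)^a + 80f^b, where f is the Matrigel fraction. Get a and b from log-log slopes of modulus against concentration for each ingredient. Provisionally setting both to two gives 50, 40 and 50 Pa. Keep these unvalidated estimates out of your force calculation, especially as they may understate the 25% gel.

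3. Measure all five formulations at least in triplicate from your original lots. Polymerise them on the rheometer at 37 °C for 30 minutes, then record G′ at 1 Hz and 1% strain. This step matters most. Readings above the estimate suggest reinforcement, and readings below it suggest interference.

4. Examine fibril length and branching by confocal reflection, alongside matching buffer dilutions of collagen. Pure Matrigel will show no fibrils.

5. Recalculate forces with each gel's own measured properties, checking that your mechanical model suits the strains involved. Any remaining difference in softened gels could reflect a response to ligands, stiffness or connectivity.

6. To remove collagen dilution, repeat with a concentrated stock at fixed final collagen. Measure again, since those gels might stiffen.

Support for the softening pattern is limited, and its depth and location may differ with your materials. Wait for your own moduli before claiming stronger pulling.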